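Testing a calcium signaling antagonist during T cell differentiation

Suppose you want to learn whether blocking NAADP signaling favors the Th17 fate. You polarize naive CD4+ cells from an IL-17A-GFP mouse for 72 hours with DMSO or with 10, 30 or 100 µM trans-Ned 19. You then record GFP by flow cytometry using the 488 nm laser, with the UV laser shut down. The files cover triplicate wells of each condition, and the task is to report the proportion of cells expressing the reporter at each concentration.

Give every concentration its own gate, drawn on GFP-negative cells treated with that concentration. Culture wild-type cells beside the reporter cells, matching activation, exposure time, washes and acquisition settings. Take the 99.5th percentile of each wild-type sample as the cutoff for reporter cells at that dose only. For intensities, subtract the matching wild-type median on a linear scale.

The reason is that trans-Ned 19 fluoresces and, although excited in the ultraviolet, can contribute GFP-channel signal with the UV laser off. A DMSO gate then counts brightened negative cells as positive. By calculation, moving a normal distribution up one standard deviation turns 0.5% false positives into about 6%. The error grows with dose and repeats in every replicate. Evidence for this signal comes from one laboratory, so check your instrument by applying the DMSO gate to treated wild-type cells and comparing their histograms. If they do not shift, one gate will serve.

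Real induction can coexist with this background. Confirm any remaining increase by ELISA and with another antagonist, such as BZ194. Track division too, since 100 µM trans-Ned 19 can block it.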